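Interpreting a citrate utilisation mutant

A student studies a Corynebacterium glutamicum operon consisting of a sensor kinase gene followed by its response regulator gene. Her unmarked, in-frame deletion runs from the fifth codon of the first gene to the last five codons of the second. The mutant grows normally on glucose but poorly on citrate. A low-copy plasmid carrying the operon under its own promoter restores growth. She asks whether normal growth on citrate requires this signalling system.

The usual reading of a deletion and its rescue applies here, and her result supports a requirement.

That reading can fail when a kinase and its regulator are deleted separately. Each mutant then retains a protein that may cause a defect through inappropriate phosphorylation, and complementation would correct this as readily as a true loss of function. Her deletion, however, spans both coding regions and leaves no functional domain of either. No protein remains to act without its partner, so she can finish with the ordinary procedure.

1. Confirm the deletion by PCR across the locus, and sequence the junction. Check that the flanking genes are expressed normally, as for any deletion.

2. Prepare the wild type with empty vector, the mutant with empty vector, and the mutant with the operon plasmid. This gives all three the same selection and a similar plasmid burden.

3. Grow independent starter cultures of each strain on glucose. Wash the cells, then inoculate citrate medium and glucose medium at equal starting densities. Run all the strains together.

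4. Calculate each growth rate as the slope of the natural logarithm of optical density against time during exponential growth. Estimate the differences between strains, with confidence intervals, using independent cultures as the replicates.

5. Confirm that the mutant has a clear defect on citrate and that the operon brings it back towards the wild-type rate. Normal growth on glucose argues against general sickness, while rescue argues against an unrelated mutation elsewhere.

With these routine checks satisfied, she should report that the system is required for normal growth on citrate under the conditions tested. Separate kinase and regulator mutants are unnecessary for that statement. Which genes the regulator controls, and whether the kinase senses citrate directly, are questions for later experiments.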